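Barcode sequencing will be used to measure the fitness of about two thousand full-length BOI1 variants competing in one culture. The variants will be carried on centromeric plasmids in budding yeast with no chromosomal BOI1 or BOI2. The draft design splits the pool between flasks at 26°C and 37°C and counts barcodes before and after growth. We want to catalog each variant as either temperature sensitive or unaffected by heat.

We will add a 35°C flask from the outset. On plates, some full-length boi1 alleles in the BY4741/2 background fail at 35°C but grow at both draft temperatures, so the draft could catalog similar variants as unaffected.

At each temperature, fitness will be the log2 change in a variant's abundance relative to wild type, divided by the number of wild-type generations. Because the recovery is unproven in pooled culture, this is a starting design, and we will check selected calls by spotting. Variants that are fit at 26°C but depleted in either warm flask will be cataloged as temperature sensitive.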